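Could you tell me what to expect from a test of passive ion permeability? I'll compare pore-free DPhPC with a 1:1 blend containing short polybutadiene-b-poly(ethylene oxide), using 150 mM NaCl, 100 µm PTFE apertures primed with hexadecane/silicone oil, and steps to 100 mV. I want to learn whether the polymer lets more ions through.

You are giving different materials the same preparation, and that tends to shortchange whichever is further from its preferred conditions. A leaf-softening enzyme can seem almost dead in a buffer that suits its relatives.

Your priming oil is that buffer. I would expect more current through the hybrid, but calling it polymer permeability would be unjustified.

This hybrid is reported to leak when the pretreatment contains silicone oil, yet it seals with hexadecane alone. Pure DPhPC manages with either. I can't give you a size, and the oil might disturb either the rim or the polymer's packing.

Switch both groups to 4% v/v hexadecane in pentane, dried for two minutes, on silicone-free films and chambers. Both should then seal, so aim below 10 pA at 100 mV and compare several independent membranes of each, treating the currents as upper limits on permeation because even a good seal can pass more than the bilayer itself.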